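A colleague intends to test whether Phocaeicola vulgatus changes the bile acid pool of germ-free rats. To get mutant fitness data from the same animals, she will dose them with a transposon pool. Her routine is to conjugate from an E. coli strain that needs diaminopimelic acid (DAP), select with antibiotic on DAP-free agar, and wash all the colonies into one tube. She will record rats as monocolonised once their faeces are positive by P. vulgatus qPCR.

That assay will establish that P. vulgatus is present, but it will be positive whether or not E. coli is there too. The distinction has practical force: germ-free mice receiving only a conjugation-made Bilophila library can shed E. coli DNA despite the same kind of selection. If that comes from donor cells collected along with the colonies, her plate washing could carry them over as well.

She should add aerobic cultures of the dosing suspension and of faeces from rats given only the pool. Air excludes P. vulgatus. Each sample belongs on medium both with and without DAP, since unsupplemented plates would miss a donor that still needs it. The donor itself provides the positive control, and any colonies should be typed for a marker such as pir.

With negative cultures from both sources, she can continue and cite her limit of detection. With E. coli in either, she should report a mixed exposure and confirm the bile acid differences using pure P. vulgatus. I would approve the plan once these cultures are added.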